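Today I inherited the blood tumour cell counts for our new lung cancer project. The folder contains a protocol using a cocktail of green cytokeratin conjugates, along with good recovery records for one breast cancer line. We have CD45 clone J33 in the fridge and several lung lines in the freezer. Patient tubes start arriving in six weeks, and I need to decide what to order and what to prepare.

I cannot assume that lung tumour cells will shine like that breast line. If their cytokeratin is sparse, even a broad direct cocktail might show me only a tenth of them. I want several fluorescent secondaries on every primary.

I will buy unlabelled CK3-6H5, AE1 and AE3 and an Alexa Fluor 488 secondary specific for mouse IgG1. Our J33 is also IgG1 and would attract that secondary to leukocytes, so I need IgG2a CD45-PE, clone 5B1.

I will stain fixed, permeabilised cells at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block. The primaries get 30 minutes, starting at 5 µg/mL. The secondary gets 20 minutes at 10 µg/mL, alongside CD45 at 1:11 and DAPI at 0.5 µg/mL. Three washes follow each incubation.

My dimmest lung line, unspiked blood and a control omitting cytokeratin primaries will set the thresholds. I could still miss half the faint cells, and performance in patients is uncertain. I will first measure recovery with replicate spikes of 10, 100 and 1,000 cells.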